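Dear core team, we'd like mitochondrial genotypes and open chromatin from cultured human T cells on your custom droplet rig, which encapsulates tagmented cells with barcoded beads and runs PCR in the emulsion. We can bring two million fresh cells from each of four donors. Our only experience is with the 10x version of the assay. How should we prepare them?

The cells must be fixed and permeabilized whole, since isolating nuclei discards most mtDNA. This means that our polymerase will meet the template just as fixation left it, with no purification in between. Anything attached to DNA at that stage may interfere with copying, even if another instrument tolerates it.

Your 10x habit would be formaldehyde. On the DNBelab C4, which also amplifies after encapsulation, that choice gives a mitochondrial share of roughly 15%, with protein–DNA crosslinks the suspected cause. If our rig behaves likewise, many of your cells would have too little coverage to genotype.

On C4 the remedy is cold methanol, which lifts the share to about 60% and improves transcription start site enrichment. We can't assume that for our instrument, so please supply a paired pilot from one donor. Fix one aliquot in your usual way. Fix the other in 1 mL of precooled absolute methanol for 10 minutes on ice, and wash it in cold PBS. We'll compare mitochondrial fraction and nuclear quality at matched depth. If methanol does better, we'll adopt it once a human–mouse mixture shows mitochondrial contamination below 1%.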